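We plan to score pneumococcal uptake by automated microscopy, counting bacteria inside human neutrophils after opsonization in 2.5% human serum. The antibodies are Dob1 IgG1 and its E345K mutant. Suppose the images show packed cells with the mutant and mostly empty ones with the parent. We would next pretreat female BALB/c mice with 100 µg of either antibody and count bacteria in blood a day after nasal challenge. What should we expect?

Expect that the parent may protect too. However you count uptake, Dob1 can appear nearly inactive in dilute human serum while driving phagocytosis in mouse serum and protecting mice. The mutant can lead at equal doses, but about threefold more parent can do roughly as well. Keep your imaging screen, and before setting animal numbers, repeat the titration with human neutrophils in BALB/c serum, beginning at 2.5%. Allow for a smaller difference if the parent gains ground. Whatever the images show, add a 300 µg parent group and a buffer control.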